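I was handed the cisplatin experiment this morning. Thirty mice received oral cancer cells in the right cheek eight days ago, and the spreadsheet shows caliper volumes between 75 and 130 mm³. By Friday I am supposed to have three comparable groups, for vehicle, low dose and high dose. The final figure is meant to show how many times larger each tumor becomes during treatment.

My first instinct is to sort the spreadsheet, deal the mice into groups and confirm that the means match. But what would I be matching? At this stage the lump is inside the muscle, and a cheek with next to no tumor can give these numbers. Equal means could hide unequal burdens, and dividing by padded baselines would flatten every growth curve. Asking someone to remeasure blind would reproduce the padding.

So I need CT time before Friday. The left cheeks are untouched, which lets software reflect each head, align the bones and sum the extra tissue on the right. I will check the overlays, rescan a few mice after repositioning, and include tumor-free animals to learn the floor, since I cannot assume this performs equally well in our line. Then I will block on scanned volume and randomize, waiting longer if the tumors are still too small. Both ends of each ratio must come from scans.

If I cannot book the scanner, everyone gets randomized Friday, and the figure shows later absolute volumes instead.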